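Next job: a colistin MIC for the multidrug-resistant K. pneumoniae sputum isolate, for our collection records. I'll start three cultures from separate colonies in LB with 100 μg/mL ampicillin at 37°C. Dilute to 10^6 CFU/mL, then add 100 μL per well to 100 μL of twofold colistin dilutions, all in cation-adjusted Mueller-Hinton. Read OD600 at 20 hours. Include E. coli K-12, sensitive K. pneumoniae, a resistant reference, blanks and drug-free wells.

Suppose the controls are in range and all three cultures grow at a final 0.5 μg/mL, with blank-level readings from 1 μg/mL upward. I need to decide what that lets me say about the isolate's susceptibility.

Your equal-volume mixing gives the standard 5 × 10^5 CFU/mL, and you have quoted final drug concentrations, so the arithmetic holds. Following the colistin first, some will stick to tubes and wells, especially at low concentrations. That loss raises the apparent MIC, so it would not hide resistance, and the reference method already includes it if you use colistin sulfate in untreated polystyrene without surfactant.

On the bacterial side, a mixed or contaminated stock could make growth in colistin misleading. However, three separate colonies gave the same clean endpoint, and growth at 0.5 μg/mL is ordinary for wild-type K. pneumoniae, so there is no resistant growth for a mixture to explain. Ampicillin is unlikely to have skewed the cultures, since the species is intrinsically resistant, and it is diluted thousands-fold before testing.

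What can get left behind is a rare resistant subpopulation. Each well receives about 10^5 cells, so variants present at one in a million would be absent from roughly nine wells in ten. Such heteroresistance is a real possibility in multidrug-resistant Klebsiella and can matter during treatment. It does not invalidate a standard MIC, but your clear wells cannot exclude it.

You can record a colistin MIC of 1 μg/mL by broth microdilution in all three cultures. That is within the wild-type range and below EUCAST's bracketed 2 μg/mL breakpoint, conventionally described as susceptible and more exactly as no acquired resistance detected. CLSI calls the same value intermediate because it has no susceptible category for colistin, so name the standard used. This is enough for the collection record. To claim that the population is uniformly susceptible, you would need population analysis, plating around 10^8 cells and dilutions on graded colistin concentrations.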